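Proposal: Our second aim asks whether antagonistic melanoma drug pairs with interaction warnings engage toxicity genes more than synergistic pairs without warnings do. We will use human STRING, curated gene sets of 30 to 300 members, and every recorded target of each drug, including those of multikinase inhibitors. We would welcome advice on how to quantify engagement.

Review: The pairs will enter this comparison with inputs of unequal size. Wherever such a background difference shifts a measurement, it can outweigh the difference of interest. For example, weak chemical labelling of a protein emerging from the ribosome is taken to mean a compact chain, but some extended chains label weakly even at exposed sites, perhaps because other structure covers them.

The natural measure here, shortest-path separation, may likewise shift with how many targets a pair has and how central they are. Although that cause is unconfirmed, synergistic unflagged pairs generally come out closer to toxicity genes, and to disease genes too. You could reject your hypothesis for the wrong reason.

Short distances should therefore not be presented as toxicity. I recommend propagation followed by enrichment, which separates the signals better. Retain edges above 400, walk from the pooled targets with restart probability 0.5, and run positive-tailed, preranked enrichment on non-seed genes above the elbow. Compare normalized scores by rank-sum tests, with melanoma genes alongside. Base the aim on general toxicity and liver injury, because cardiac and neural sets can stay inverted.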